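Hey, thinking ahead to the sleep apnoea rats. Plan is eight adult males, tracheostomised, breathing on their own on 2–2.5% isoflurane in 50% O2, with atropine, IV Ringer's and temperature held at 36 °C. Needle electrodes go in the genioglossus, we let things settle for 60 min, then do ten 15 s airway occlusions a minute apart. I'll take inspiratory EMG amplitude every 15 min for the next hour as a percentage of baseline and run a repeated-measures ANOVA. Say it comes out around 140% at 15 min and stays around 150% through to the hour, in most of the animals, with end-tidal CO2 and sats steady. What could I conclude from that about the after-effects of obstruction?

My first thought is that each rat is compared only with its own earlier signal, so I need to ask whether that signal could rise by half without any occlusions. Genioglossus activity is sensitive to anaesthetic depth, and needle electrodes can shift. The ANOVA would detect a change over time without identifying its cause.

But drift would have to add about 40% in the roughly 25 minutes from baseline to the first reading, then only another ten points over 45 minutes, and do so in most animals. After an hour of settling, with temperature and fluids supported, that seems unlikely. Electrode movement during forceful efforts could cause a step, but I would expect it to go in either direction across rats. I would want a flat trace at the end of settling and an unchanged isoflurane setting during recording, since lightening anaesthesia could matter much more than passive drift.

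I also wonder about lingering chemical drive. Blood gas disturbances from 15-second occlusions should clear within minutes, and steady end-tidal CO2 and saturation argue against a persistent stimulus large enough to explain this. Saturation says little about arterial oxygen tension on 50% oxygen, but it does exclude ongoing hypoxaemia.

So I would conclude that repeated brief obstruction is followed by a roughly 50% increase in inspiratory genioglossus activity lasting at least an hour, most likely long-term facilitation of upper-airway motor output. A few rats recorded on the same schedule without occlusions would strengthen the causal claim and measure any small contribution from drift. The conclusion applies to anaesthetised, tracheostomised males. It would not tell me whether the trigger was altered lung-volume feedback or transient gas changes, where the plasticity occurs, or whether it keeps the airway open during natural sleep.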